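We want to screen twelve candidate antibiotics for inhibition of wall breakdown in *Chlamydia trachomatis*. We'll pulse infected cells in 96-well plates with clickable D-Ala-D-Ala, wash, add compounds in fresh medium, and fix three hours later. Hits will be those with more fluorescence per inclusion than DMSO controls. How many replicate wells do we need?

Replication depends on effect size, and your effect is a rate inferred from one endpoint amount. An amount reflects supply as well as removal, so an unseen store can break that inference. Mouse abdominal macrophages with little of the fat transporter CD36 on their surface take up more fatty acid than brighter ones, possibly because they keep a reserve inside.

Your store is probe left after washing. *Chlamydia* keeps building it into the wall, even against excess unlabeled dipeptide, so controls will stay bright despite rapid turnover. Real inhibitors could be missed however many wells you use.

First pilot a chase with 125 µM MP265, confirming that it blocks labeling without lysis. Control signal should be mostly gone by 30 minutes. Remove the blocker from some wells after an hour and check at 30 and 60 minutes for label returning without fresh probe, which confirms a reservoir and active bacteria. Then screen with MP265 in both compound and control wells, reading at 30 to 60 minutes, and calculate replication from the variance in that blocked pilot.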